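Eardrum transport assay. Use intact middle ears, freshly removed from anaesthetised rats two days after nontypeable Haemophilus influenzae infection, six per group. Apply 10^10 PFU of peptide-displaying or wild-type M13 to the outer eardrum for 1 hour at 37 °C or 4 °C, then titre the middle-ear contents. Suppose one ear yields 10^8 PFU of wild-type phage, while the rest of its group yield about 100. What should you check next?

The outlier contains 1% of the applied dose, a million times more than its companions. If the dose were in 50 µL, for example, just 0.5 µL leaking inward would account for it. That points to a perforation, a dissection crack or inoculum carried into the sample.

Could removal from the animal have changed transport? Loss of circulation might shift the rate somewhat, but every ear was freshly removed and incubated for the same hour, and the other five still excluded almost all the phage. It does not explain this jump.

Check that ear's physical integrity next. Inspect the drum and its rim under a microscope, then place a small-molecule dye on the outer surface and look for rapid passage into the cavity or around the preparation. Re-titre the saved sample with fresh diluent to confirm the count. If a leak is found, exclude the ear, report why, and apply the same integrity criterion to every group. Do not average this value in as evidence of wild-type transport.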